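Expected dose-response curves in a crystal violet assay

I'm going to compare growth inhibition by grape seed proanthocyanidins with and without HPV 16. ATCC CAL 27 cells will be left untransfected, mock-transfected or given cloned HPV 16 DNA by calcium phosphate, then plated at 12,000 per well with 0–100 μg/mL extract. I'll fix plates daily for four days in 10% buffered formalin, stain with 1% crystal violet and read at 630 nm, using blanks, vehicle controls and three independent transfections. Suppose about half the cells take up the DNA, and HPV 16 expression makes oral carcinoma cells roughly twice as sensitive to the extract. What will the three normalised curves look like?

Crystal violet reports the stainable material left attached to a well, which here is mainly a measure of cell number. Normalising each arm to its own vehicle control on the same day removes most differences in plating and transfection survival. If HPV 16 had no effect on sensitivity, the three curves should therefore nearly coincide.

Pre-existing HPV 16 would undermine that comparison, but CAL 27 is an established HPV-negative line. An ATCC stock would have to have been substantially contaminated or replaced, and nothing here suggests that. The extract itself deserves a thought, because proanthocyanidins stick to protein and can retain cationic dye. Most should leave with the medium and washes, and any residue would tend to raise the high-dose floor in all three arms. It would have to rival the cell signal near the midpoint to hide the shift, which is unlikely. Cell-free wells containing each dose provide a useful check.

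The main quantitative consideration is that the transfected wells contain a mixture. If half the cells express HPV 16 and have half the usual IC50, the reading averages a sensitive curve and an ordinary one. For similar slopes and growth rates, the combined midpoint lies near the geometric mean of the two IC50 values, or about 0.7 times the control value. Uptake without expression, or loss of the DNA during growth, would bring it closer to the controls.

All three curves should fall with dose, with the untransfected and mock curves nearly superimposed and the HPV 16 curve modestly to their left and slightly shallower. The apparent sensitisation should be roughly 1.4-fold, so an illustrative control IC50 of 50 μg/mL would become about 35 μg/mL. The gap should be around 10–15 percentage points at intermediate doses, and clearest at about days two to three, once inhibition has accumulated and while expression persists.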